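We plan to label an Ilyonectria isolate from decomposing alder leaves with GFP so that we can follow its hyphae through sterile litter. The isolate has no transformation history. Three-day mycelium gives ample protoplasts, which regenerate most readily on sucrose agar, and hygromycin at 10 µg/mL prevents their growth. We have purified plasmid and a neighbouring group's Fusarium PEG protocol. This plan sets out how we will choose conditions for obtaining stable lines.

Our lead condition will be 200 g/L mannitol, 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, with 40% PEG4000 made in the same buffer. We will warm the nearly saturated mannitol to dissolve it. In this genus, sorbitol or sucrose can cut yields by tens of times or to zero, so neither the borrowed recipe nor our regeneration ranking will determine the buffer.

Because that expectation rests on few isolates, we will test all three sugars at 200 g/L against 20%, 40% and 60% PEG in triplicate, adding sucrose at 1.10 M to match molarity. The full grid matters because a poor PEG level can conceal a good sugar.

Each reaction will contain 4 × 10⁶ protoplasts in 200 µL and 10 µg DNA, held on ice for 30 minutes before and after adding 1 mL PEG solution. Recovery and plating will be identical throughout.

Mean transformants per reaction will decide the winner, subject to PCR and fluorescence against the wild type after six subcultures. Sucrose will be evaluated separately for plating.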